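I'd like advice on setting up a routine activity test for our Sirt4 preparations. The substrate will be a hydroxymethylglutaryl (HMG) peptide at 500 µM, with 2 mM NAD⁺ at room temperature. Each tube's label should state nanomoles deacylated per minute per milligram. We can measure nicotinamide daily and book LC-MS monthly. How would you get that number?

Your everyday option detects something that the desired reaction shares with other reactions. A tally that broad overstates its target unless you learn what share is real. Water laboratories face this when they call every colony surviving a disinfectant step a mycobacterium. Other survivors can dominate, so they need to identify a sample of colonies and scale the count.

Your false colonies would be nicotinamide from NAD⁺ that Sirt4 hydrolyses without removing the acyl group. Counting it would put about 2.5 times the true activity on your labels. HMG peptide stimulates this hydrolysis even though it is a good substrate, leaving only about 40% of the signal matched by product. Leave the peptide out for a blank, and the extra hydrolysis disappears too.

Spend your first LC-MS booking on calibration. Measure nicotinamide over an hour, and quench aliquots from the start and end with equal volumes of 0.5% trifluoroacetic acid. Quantify both peptide forms against standards, then divide product formed by blank-corrected nicotinamide. An acetyl peptide control should give about one. Multiply your daily rates by the HMG fraction. Until you have it, use 0.4 and mark the labels provisional, since little evidence supports that exact value.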